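Biological processes can break down late while their early indicators go on announcing success. Immunologists see this when they rank people's B cells by the first chemical signal triggered by the messenger IL-13. Some cells carry a shortened receptor that sends this signal but dampens what follows, so seemingly strong responders accomplish little by the next day.

Malaria researchers see it when they count parasite cysts in mosquito guts. Only parasites that reach the salivary glands can be passed on, and in hot conditions many infections stall before then. The mechanisms are unrelated, but both measurements are taken upstream of the failure.

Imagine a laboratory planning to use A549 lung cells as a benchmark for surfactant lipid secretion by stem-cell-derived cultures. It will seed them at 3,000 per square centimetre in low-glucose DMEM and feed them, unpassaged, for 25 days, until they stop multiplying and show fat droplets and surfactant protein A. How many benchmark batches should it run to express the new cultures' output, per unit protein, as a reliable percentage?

Before any arithmetic, notice that the benchmark earns its status without having to secrete anything. Its droplets and protein are the equivalent of the first signal and the gut cysts, with manufacture and delivery still to come. If those falter, the standard will be low, and mediocre stem-cell cultures will look impressive beside it. Replication would only make the flattering percentage more precise.

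Ageing A549 cultures do falter, probably from crowding. Their seeming maturity at day 25 conceals weak respiration, many dying cells and almost no synthesis of the surfactant lipid phosphatidylglycerol. Secretion per unit protein crests around day 7. Because that date comes from a single laboratory, a benchmark merits a short comparison of days 4, 7 and 10, each following 48 hours of serum-free labelling with radioactive acetate. The team should fix the harvest at the age when viable cells secrete most, and use the spread among batches of that age to decide how many it needs.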